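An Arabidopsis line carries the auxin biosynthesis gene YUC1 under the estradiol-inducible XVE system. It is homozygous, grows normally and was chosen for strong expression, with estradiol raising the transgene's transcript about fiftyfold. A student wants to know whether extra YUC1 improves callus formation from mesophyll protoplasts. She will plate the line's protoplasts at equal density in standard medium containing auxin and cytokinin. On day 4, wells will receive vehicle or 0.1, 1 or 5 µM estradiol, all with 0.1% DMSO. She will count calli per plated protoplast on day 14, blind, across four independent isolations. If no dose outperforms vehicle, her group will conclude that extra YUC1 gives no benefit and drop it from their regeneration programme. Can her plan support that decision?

Dropping YUC1 requires that a flat result reflect a fair comparison between cells with and without extra YUC1 activity.

Solvent and plating density are matched, counting is blind, and four isolations capture preparation variability. The fiftyfold dose range reduces the chance of testing only too little or too much inducer. Auxin in the medium could make additional synthesis redundant, but that would be a relevant negative for a programme using this medium. Induction on day 4 leaves ten days for an effect on growth, although it does not test induction during the earliest reprogramming.

The remaining assumption is that vehicle wells contain no extra YUC1. A fiftyfold induction puts uninduced transcript at 2% of the induced level, in a line selected for strong expression. Native YUC1 is expected to be weakly expressed in mesophyll. If the induced level were, for illustration, 500 times the native level, vehicle wells would already carry a tenfold excess, present from the moment of plating.

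The callus response need not track transcript abundance. YUC1 is an enzyme whose output is limited by substrate supply, and auxin responses plateau and can become inhibitory. Basal expression could therefore supply the whole benefit, with estradiol adding nothing or reducing callus formation. Normal plant growth does not exclude this, because intact plants buffer auxin through transport and conjugation, while isolated cells near the threshold for division may respond to a small increase.

Thus, no dose outperforming vehicle could mean either that extra YUC1 is useless or that a little is already enough. These imply opposite decisions, and every planned well carries the transgene.

The plan cannot yet support dropping YUC1. She should include protoplasts from the parental wild type in each isolation, with the same vehicle and estradiol treatments, and drop the approach only if the transgenic line, induced or uninduced, also fails to outperform them.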